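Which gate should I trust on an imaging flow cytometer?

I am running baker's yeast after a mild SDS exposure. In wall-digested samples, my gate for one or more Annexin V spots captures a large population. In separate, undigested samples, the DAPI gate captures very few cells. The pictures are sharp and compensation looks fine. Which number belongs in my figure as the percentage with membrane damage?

Neither is ready. The spot gate includes ordinary bud scars, which display phosphatidylserine. Add Calcofluor white to the Annexin samples and gate on cells with a spot away from chitin rings. Spots overlapping compact chitin dots stay in, because wounds collect chitin. The scar finding has little replication, so check untreated cells, and your ring calls, by microscopy.

The DAPI gate runs low because holes apparently reseal using calcium. Compare untreated, SDS, 20 mM EGTA, and combined samples after 15 minutes in dye. Chelation can raise uptake severalfold, but may also sensitize cells, so treat it as confirmation only.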